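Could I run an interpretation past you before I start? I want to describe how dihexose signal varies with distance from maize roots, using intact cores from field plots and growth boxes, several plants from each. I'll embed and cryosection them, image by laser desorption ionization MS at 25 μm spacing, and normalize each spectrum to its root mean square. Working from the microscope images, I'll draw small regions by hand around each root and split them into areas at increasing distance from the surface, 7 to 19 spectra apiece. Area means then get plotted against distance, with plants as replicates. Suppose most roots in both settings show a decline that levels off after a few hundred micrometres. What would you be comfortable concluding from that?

Dihexose begins mostly inside the root, with smaller amounts exuded or made by microbes. In soil it can diffuse, be consumed, or be split into hexoses that leave this mass channel. Coring can release more from wounded tissue, aqueous embedding can carry it outwards or wash it away, and sectioning and thawing can spread cell contents. Ten minutes in liquid permits diffusion over roughly several hundred micrometres, so preparation could contribute substantially to the profile's width in both settings.

The laser then samples only the section's surface. Buried sugar stays behind, while some desorbed sugar remains neutral, fragments or forms other adducts. The measured fraction pools isomers and varies with the substrate. Normalization divides it by a quantity dominated by the strongest peaks, so a false decline would require those peaks to rise steadily away from the root. Abundant root ions could just as well flatten the curve, and plotting raw intensities alongside will show whether the denominator matters.

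Finally, the hand-drawn regions leave most pixels out. With 7 to 19 spectra per area, one hotspot or empty pore can shift a mean considerably and distort an individual profile. To manufacture the overall trend, however, selection would have to favour bright patches near roots repeatedly across plants. Drawing from microscope images, without consulting the ion maps, makes that unlikely. Patchiness should mainly add scatter, while including root edge pixels would inflate only the nearest area.

It would be reasonable to conclude that relative dihexose signal in the prepared sections is elevated near maize roots and falls to a plateau within a few hundred micrometres, in both field and box samples. That descriptive result stands. The plateau may represent background or the detection floor, and interpreting the distance as the reach of exudation in living soil would need a comparison with cores kept frozen and unwetted.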